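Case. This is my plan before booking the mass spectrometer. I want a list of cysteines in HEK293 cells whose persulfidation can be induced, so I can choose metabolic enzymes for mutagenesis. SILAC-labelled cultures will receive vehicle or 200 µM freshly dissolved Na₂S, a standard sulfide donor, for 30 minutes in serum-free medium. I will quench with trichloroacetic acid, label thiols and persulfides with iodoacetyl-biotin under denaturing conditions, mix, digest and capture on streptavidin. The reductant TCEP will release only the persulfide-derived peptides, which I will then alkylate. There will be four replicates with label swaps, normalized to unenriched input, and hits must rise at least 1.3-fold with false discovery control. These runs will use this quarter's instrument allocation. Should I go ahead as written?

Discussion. Start with what the sulfide does once it reaches the dish. Na₂S becomes HS⁻ and H₂S, some of which escapes as gas within minutes. What enters the cells meets cytosolic cysteines that are mostly reduced, and sulfide cannot turn a reduced thiol into a persulfide without an oxidation step. It needs a sulfenic acid or disulfide on the protein, or must first be oxidized itself. Dissolving it freshly also minimizes the polysulfide impurities that can do much of the work attributed to sulfide salts.

There are routes that could rescue this. Mitochondrial sulfide:quinone oxidoreductase makes glutathione persulfide, and cystine in the medium can react with sulfide to give transferable sulfur. However, nothing in your plan establishes that these will raise protein persulfidation broadly and keep it raised at 30 minutes against thioredoxin and glutathione.

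Further along, acid quenching should preserve what has formed, and iodoacetyl-biotin gives thioethers from thiols and cleavable disulfides from persulfides. Peptides with a second, biotinylated thiol will stay on the beads, which costs coverage without invalidating other hits. Ordinary disulfide partners can ride along and be released by TCEP, but should mostly give unchanged ratios. Early mixing, label swaps and input normalization deal with handling and abundance differences. None of this is a reason to stop, but none of it can supply a missing induction.

The main risk is thus a technically clean dataset with ratios near one and few usable candidates. I cannot be sure that would happen, since results with sulfide salts are mixed and some labs see clear overall increases in other cells with longer treatments, but it is likely enough that I would not stake the quarter on it.

Since you want inducible sites, and do not specifically need the response to H₂S, use a polysulfide such as Na₂S₄, which transfers sulfur directly to reduced thiols. Before booking, run a small dose series beside vehicle and your Na₂S condition, capturing undigested proteins and comparing TCEP eluates by gel or, preferably, using a persulfide-selective fluorescent switch assay. Commit the SILAC runs to the lowest dose that gives a clear increase in healthy-looking cells.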